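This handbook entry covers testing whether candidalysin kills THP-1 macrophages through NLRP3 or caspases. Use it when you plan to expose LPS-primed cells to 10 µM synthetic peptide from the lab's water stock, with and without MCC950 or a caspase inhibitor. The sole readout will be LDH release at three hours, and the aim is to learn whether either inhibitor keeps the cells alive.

1. Keep the water stock. Solvent matters for potency and IL-1β, whose release needs NLRP3 with particle-laden water preparations but not with 1 µM from DMSO. You are asking only about death, and these inhibitors leave LDH release unchanged with either solvent.
2. Add inhibitors an hour early so that they can act.
3. Include vehicle and fully lysed wells to scale the signal, and nigericin to verify inhibition.
4. Check for protection in your own cells, since results differ between labs, and report that comparison as usual.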